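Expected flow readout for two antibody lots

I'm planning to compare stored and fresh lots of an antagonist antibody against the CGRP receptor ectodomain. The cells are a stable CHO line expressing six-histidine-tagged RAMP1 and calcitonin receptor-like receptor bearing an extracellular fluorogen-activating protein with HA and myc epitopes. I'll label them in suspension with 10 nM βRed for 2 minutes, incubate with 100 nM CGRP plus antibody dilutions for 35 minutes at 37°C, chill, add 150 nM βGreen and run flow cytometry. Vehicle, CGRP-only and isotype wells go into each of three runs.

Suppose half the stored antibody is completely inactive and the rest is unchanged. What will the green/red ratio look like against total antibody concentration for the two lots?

The direction of the signal follows from the labelling order. βRed first marks surface receptors. Those internalized during CGRP treatment carry it inside, while those remaining outside exchange it for the excess βGreen. CGRP therefore lowers the green/red ratio, and an antagonist restores it towards the vehicle value.

The tags could alter CGRP binding or receptor activation, making potency differ from that at the native receptor. However, both lots meet the same tagged receptor, and their active molecules are identical, so any such effect applies equally. It would spoil the comparison only if internalization were too weak to measure, which is unlikely at 100 nM CGRP and would be evident from the vehicle and CGRP-only wells. Competition from CGRP likewise raises the antibody requirement for both lots by the same factor.

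Against log total antibody concentration, both lots should give rising sigmoid curves, starting at the CGRP-only and isotype level and approaching the vehicle level. The stored lot supplies half as much active antibody at every dilution, so its curve will lie twofold to the right, about 0.3 log units, with double the apparent IC50. The slope and plateaus will be unchanged, provided the dilution series reaches saturation for both lots.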